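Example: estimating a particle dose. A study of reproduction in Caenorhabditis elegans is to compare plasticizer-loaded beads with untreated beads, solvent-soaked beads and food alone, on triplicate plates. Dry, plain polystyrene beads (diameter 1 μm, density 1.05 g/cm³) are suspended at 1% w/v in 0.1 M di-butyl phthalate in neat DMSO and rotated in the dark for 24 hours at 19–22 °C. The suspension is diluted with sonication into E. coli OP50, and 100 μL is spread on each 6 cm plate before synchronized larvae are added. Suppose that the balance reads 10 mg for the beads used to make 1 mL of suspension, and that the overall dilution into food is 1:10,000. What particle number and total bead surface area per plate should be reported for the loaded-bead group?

A bead 1 μm across has a volume of πd³/6 = 0.524 μm³, or 5.24 × 10⁻¹³ cm³, and therefore a mass of 5.50 × 10⁻¹³ g. The 10 mg in 1 mL of stock contains 1.82 × 10¹⁰ beads. Dilution by 10,000 leaves 1.82 × 10⁶ per mL, so 100 μL delivers 1.82 × 10⁵ beads, each with a surface area of πd² = 3.14 μm².

Could soaking in plasticizer swell the beads enough to alter these figures? The liquid is only about 3% di-butyl phthalate, and the rest is DMSO, a poor solvent for polystyrene, so swelling at room temperature should be modest. Even a 10% gain in volume would add only about 3% to the diameter and 7% to the area. The count comes from the dry mass and would not change, so the nominal dimensions serve for this estimate.

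Report approximately **1.8 × 10⁵ beads per plate** (0.1 μg of polystyrene), with a nominal total surface area of **5.7 × 10⁵ μm², or 0.57 mm²**.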